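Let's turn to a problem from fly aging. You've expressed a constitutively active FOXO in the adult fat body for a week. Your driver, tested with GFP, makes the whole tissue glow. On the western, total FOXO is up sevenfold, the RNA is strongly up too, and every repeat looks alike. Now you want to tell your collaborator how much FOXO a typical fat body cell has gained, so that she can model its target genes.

Answer "sevenfold" and you may be describing a level that hardly any cell has. Suppose only a quarter respond. Those cells average twenty-five-fold, the typical cell gains nothing, and your western looks exactly the same. The glow tells you the driver is active, but FOXO need not accumulate as GFP does.

So stain for FOXO itself, with and without induction, at the same age, dose and time. Count every cell using DAPI, subtract background, and don't saturate. If all cells rise together, keep seven. Otherwise, set a cutoff from your controls and find the responding fraction, f, per fly.

Responders then average one plus six divided by f, six being the bulk increase over baseline. That assumes similar sizes and baselines, unchanged negatives and a clean dissection. Shift the cutoff, bootstrap your replicates, and check against the images. Have your collaborator model both groups and average afterward, weighting by cell number, because targets can respond nonlinearly.

Does this happen often? We have too little evidence to know, which is why you look at your own tissue.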